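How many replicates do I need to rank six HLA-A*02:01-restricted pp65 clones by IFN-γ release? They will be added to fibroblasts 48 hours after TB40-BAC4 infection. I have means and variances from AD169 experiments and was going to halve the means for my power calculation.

Confirm there is a signal first, because all six could read at background, leaving nothing to rank. AD169's abundant pp65 probably masks suppression by US11, which TB40-BAC4 retains. Neither its lack of US2, US3 and US6 nor IFN-γ pretreatment guarantees recognition at 48 hours.

Run a pilot with undiluted supernatants, confirm infection, and calculate (infected − uninfected) / (peptide-loaded − uninfected). Results vary among labs, and engineered T cells added at infection can respond, so test timing, dose and effectors separately. Base your power calculation on a condition that works.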